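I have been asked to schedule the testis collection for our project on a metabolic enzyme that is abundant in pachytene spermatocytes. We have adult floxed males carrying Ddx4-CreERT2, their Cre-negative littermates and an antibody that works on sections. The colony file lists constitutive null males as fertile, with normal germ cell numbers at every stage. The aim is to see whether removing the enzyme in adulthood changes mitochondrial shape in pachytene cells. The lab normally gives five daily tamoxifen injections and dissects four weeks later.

Could four weeks be too long? It would be if spermatocytes or their precursors needed this enzyme to survive or advance. Deficient cells would then vanish without replacement, leaving me to image cells that had escaped deletion, and I would need to collect within days of dosing.

But males that never had the enzyme keep all their germ cell stages, so waiting should give escapers no advantage. I will book the usual four-week dissection, inject the littermates as well, and confirm loss of the enzyme by staining each mouse.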